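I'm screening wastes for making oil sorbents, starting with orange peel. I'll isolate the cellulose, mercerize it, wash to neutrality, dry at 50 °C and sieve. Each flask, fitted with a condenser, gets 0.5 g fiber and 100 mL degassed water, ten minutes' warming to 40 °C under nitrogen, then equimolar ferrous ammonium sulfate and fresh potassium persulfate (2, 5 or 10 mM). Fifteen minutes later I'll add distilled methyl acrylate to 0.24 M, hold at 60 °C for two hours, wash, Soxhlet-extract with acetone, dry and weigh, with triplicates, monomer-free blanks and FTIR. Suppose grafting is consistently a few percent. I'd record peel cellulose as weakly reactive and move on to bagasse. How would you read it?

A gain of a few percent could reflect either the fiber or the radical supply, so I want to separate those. The radical supply has had some attention: the persulfate is fresh, its dose spans a fivefold range, and oxygen and inhibitor are removed. The fiber, however, enters every flask with the same history. What state is it in when the reaction starts?

It has been swollen in alkali, washed and then dried. Drying draws cellulose fibrils together and lets them hydrogen-bond, closing much of the space that mercerization opened. It then gets just ten minutes in water before the initiator, and fifteen more before the monomer. That will wet the particles, but I cannot assume it will reswell them. If their interiors stay closed, most grafting sites are out of reach, and any polymer formed in the liquid leaves with the acetone. I would see a small, reproducible gain and a weak ester band even from a perfectly usable cellulose.

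I would read the result as inconclusive and hold off on bagasse. First I would stir the dried fiber in its reaction water for about a day at room temperature, then graft it beside unsoaked fiber with the chemistry unchanged. If the soaked portions gain much more, the low yield came from inadequate swelling.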